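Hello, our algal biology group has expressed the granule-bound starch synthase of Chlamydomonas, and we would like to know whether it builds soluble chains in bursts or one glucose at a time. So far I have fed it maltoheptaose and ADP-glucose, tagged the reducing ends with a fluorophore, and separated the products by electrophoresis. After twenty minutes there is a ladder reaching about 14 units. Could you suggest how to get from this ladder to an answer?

Start by finding out how activity depends on chain length. The barley counterpart looks distributive on short chains but becomes roughly threefold faster, and apparently processive, at eight units. If yours is similar, a seven-unit acceptor could generate a ladder just because its products react faster. That threshold is inferred from one enzyme, so locate your own.

1. Measure relative rates, k(n), on all available lengths at equal, subsaturating molarity.

2. Run an acceptor at or above any jump, provisionally eight to ten units, alongside maltotriose. Use 5 mM acceptor and 7.5 mM ADP-glucose. Sample from a few percent conversion, keeping only points before donor exhaustion.

3. Predict molar concentrations for single additions using dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), trying several values for unmeasured rates. Overlay both reactions at equal glucose incorporation, watching for accumulation at one length and an unexpectedly early tail.

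4. On the long acceptor, plot the fraction of products with multiple additions against conversion. A positive intercept at zero supports bursts.

State your answer separately for each length.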